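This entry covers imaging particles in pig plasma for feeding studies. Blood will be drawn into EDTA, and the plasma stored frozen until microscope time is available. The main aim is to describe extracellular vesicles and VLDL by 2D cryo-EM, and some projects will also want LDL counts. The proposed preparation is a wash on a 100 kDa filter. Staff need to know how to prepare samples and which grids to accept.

A cryo-EM image superimposes everything in the ice, so small particles must be seen through whatever accompanies them. Healthy human plasma washed on a 100 kDa filter appears highly granular, with VLDL discernible and LDL indistinct, a finding based on limited visual assessment. For pig plasma, do not presume that LDL will be either visible or hidden.

1. Centrifuge the blood at 2500 × g for 15 minutes at 20°C, repeat with the supernatant, and filter at 800 nm. This removes cells and large debris.
2. Use size exclusion chromatography for vesicles and VLDL, because it clears the granular background from human plasma. Load 0.5 mL onto a 35 nm qEVoriginal Gen 2 column in DPBS.
3. Allow 2.9 mL to elute, gather four 0.4 mL fractions, and vitrify the second. Expect vesicles and VLDL together, since they co-isolate. Never count LDL here, as the separation is designed to remove it.
4. Reserve ultrafiltration for simple VLDL detection or the LDL check below, since it may miss some particles. Dilute 1 mL of plasma fourfold in DPBS and spin on the 100 kDa filter at 3200 × g for 55 minutes in all, topping up with DPBS between cycles.
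5. Judge these grids by ice quality and damage. Graininess and faint LDL alone are insufficient grounds for rejection, because the sample itself can be responsible.
6. Where LDL counts are requested, add equal small volumes of purified LDL to buffer and to retentate. Image both alongside unspiked retentate at similar ice thickness, so that thickness does not decide the comparison. A spike that is distinct in both suggests that scarce LDL reflects low content or preparation losses. A spike distinct only in buffer makes the counts unreliable, and they should be withheld.

Send routine feeding-study samples through the column and book imaging for the second fraction.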